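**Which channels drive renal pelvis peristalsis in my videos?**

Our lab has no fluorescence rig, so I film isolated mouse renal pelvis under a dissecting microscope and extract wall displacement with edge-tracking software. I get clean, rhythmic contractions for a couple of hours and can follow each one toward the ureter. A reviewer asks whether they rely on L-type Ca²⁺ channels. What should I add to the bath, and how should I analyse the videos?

Most people would add 1 µM of whichever dihydropyridine is on the shelf and see whether peristalsis stops. In this tissue, that lets the bottle decide the answer. Nicardipine can leave propagation nearly normal at a concentration where isradipine severely disrupts it. The first outcome may reflect relatively resistant Cav1.3 channels, while the second may include isradipine's inhibition of T-type channels. Filming movement changes none of that pharmacology.

What you need most is a comparison of four groups: nicardipine, isradipine, TTA-A2 to block T-type channels selectively, and vehicle matched for time. Three mice each will give you a pilot variance for planning proper numbers. Raise each drug tenfold at a time from 1 nM to 10 µM, with a ten-minute wait and a five-minute video per level. If you also want a time course, film ten minutes untreated and twenty at 1 µM.

Extract contraction rate and size at proximal and distal sites independently. Expect roughly half of the waves to die before the distal pelvis even without drug. Plot displacement along the pelvis against time, and score each contraction as 100 × distance travelled / the longest distance in that video. Keep the short ones, and use each mouse's mean for statistics. Count irregular twitches too, because these can continue in isradipine even when Ca²⁺ imaging would show no waves.

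You can tell the reviewer that the data favour L-type dependence if both dihydropyridines inhibit at submicromolar doses. Should isradipine alone work, say "isradipine-sensitive", with Cav1.3, T-type channels or both as candidate targets. Inhibition by TTA-A2 implicates T-type channels but does not show that isradipine acted there. Avoid calling surviving contractions L-type independent, even after a 60 mM KCl response disappears, since depolarisation itself enhances dihydropyridine block.

The evidence is sparse, and neither explanation has had a direct test. Pinning down the subtype needs cell-specific deletion or drug-insensitive mutants.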